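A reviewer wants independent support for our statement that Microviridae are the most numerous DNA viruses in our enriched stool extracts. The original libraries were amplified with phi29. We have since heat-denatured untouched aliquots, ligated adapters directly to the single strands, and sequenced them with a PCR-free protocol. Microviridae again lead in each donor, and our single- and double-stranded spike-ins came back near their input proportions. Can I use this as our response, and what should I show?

Yes, these libraries support your statement. A second workflow fails as a check when it may share the first one's preference for single-stranded DNA. That concern arises with tagged random reverse transcription carried directly into PCR, which recovers such genomes without a separate second-strand step and can yield as much Microviridae as phi29. You ligated adapters to unamplified material by a route that accepts both genome types, so there is no shared amplification bias.

Proceed with the ordinary paired analysis. Map both sets of reads to your assemblies combined with a gut virus catalog, and show family shares side by side for each donor. Base the abundance claim on the new libraries, allowing for genome length and strand number when converting reads to genome copies. Limit it to the enriched extracts you measured.

Reports on amplification bias are mixed across laboratories, so check spike-in recovery sample by sample and include that table. It lets the reviewer judge how the preparation behaved in your hands.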